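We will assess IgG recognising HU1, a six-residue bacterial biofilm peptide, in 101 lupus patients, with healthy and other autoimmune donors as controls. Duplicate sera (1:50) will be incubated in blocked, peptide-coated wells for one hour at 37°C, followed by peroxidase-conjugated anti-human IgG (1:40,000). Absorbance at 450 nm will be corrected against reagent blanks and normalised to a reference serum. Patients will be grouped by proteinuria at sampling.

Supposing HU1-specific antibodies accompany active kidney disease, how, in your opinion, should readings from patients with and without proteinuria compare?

If this study gave a misleading answer despite good controls, I would look first at what the IgG had bound. Reagent blanks contain no serum, and your other donors may not share the polyreactivity of active lupus, so neither would reveal nephritis sera sticking to any peptide or to the blocked surface. That is possible at 1:50. To hide or reverse a real association, though, background would have to swamp the specific signal or be higher in patients without proteinuria. Any excess is more likely in active disease, where it would enlarge the difference. It mainly limits your claim of specificity, which scrambled-peptide wells and competition with soluble HU1 would address.

Urinary IgG loss could work in the opposite direction. However, substantial depletion mainly affects severely nephrotic patients, and it would have to cancel the specific increase across the group. That seems unlikely with a typical range of proteinuria.

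Under your supposition, I would expect higher normalised readings, and more positive sera, in patients with proteinuria than in those without. The distributions should overlap, partly because proteinuria can reflect old scarring as well as active nephritis.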